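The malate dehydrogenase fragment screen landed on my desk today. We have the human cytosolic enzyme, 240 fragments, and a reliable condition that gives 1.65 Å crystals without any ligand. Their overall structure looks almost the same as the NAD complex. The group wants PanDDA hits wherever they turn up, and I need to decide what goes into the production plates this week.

My first thought was that an empty enzyme offers the most places to bind. But PanDDA needs the crystals to agree locally, because it flags whatever differs from their average. A good global overlay could hide a few loops that wander when NAD is absent, and those could dominate my event list.

I will look around the NAD site for chain breaks, faint density and high B-factors. If NAD tidies that region, or I remain unsure, the plates get 20 mg/ml protein premixed with 5 mM NAD, with no substrate or inhibitor. I want L/(L + Kd) above 0.95 for free NAD, L, in the drop, and will add more if necessary. Nobody specifically needs the cofactor pocket, and its binders would probably hit other dehydrogenases too.

I cannot assume that this works for every enzyme. A mock soak will tell me whether the soaking solution needs NAD as well. Then about 40 solvent-only crystals and a few fragment soaks will show whether the loops stay quiet enough to commit the library.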